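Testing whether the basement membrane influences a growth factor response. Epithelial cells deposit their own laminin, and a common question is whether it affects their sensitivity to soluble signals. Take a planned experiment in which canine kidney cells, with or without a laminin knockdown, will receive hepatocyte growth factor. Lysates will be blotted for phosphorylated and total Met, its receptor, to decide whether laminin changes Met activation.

Whenever a matrix protein is perturbed, include a measurement of surface receptor. The ligand binds only at the surface, and a whole-cell ratio cannot distinguish many weakly phosphorylated receptors from fewer strongly phosphorylated ones.

The known example is MuSK in cultured myotubes. Without collagen Q, its total is normal but its surface level is roughly two-fifths lower, and an unremarkable phospho/total after agrin conceals substantially more phosphorylation per surface receptor. Whether this extends to laminin and Met is not established, so let the kidney cells settle which analysis they need.

Keep parallel dishes free of growth factor to avoid ligand-driven uptake. Apply a membrane-impermeable biotinylation reagent to the intact cells, lyse, and isolate the tagged proteins with streptavidin. Blot for Met, normalize to a surface control such as transferrin receptor, and read total Met from the input. Express each value relative to control cells.

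Where surface/total agrees within error, phospho/total is sufficient. Where the surface level has moved and the total has not, divide phospho/total by the surface level and publish that index alongside both measurements.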